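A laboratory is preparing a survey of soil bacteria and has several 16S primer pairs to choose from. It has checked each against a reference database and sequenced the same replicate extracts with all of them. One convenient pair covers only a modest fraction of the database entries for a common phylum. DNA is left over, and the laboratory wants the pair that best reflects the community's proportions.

**1. Why is the usual practice of rejecting low-coverage pairs unreliable?**

Read share depends on amplification relative to the community average, so a poorly covered phylum can even be overrepresented.

**2. What should be measured?**

Run phylum-specific and total-bacteria qPCR on the same extracts. Divide read share by qPCR share (phylum copies/total copies). Beyond replicate variation, ratios above one suggest excess and ratios below one suggest deficit.

**3. Which predictions deserve checking?**

Compare both weighted scores and plain mismatch counts with those ratios. Limited evidence suggests that plain counts track sequencing better.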